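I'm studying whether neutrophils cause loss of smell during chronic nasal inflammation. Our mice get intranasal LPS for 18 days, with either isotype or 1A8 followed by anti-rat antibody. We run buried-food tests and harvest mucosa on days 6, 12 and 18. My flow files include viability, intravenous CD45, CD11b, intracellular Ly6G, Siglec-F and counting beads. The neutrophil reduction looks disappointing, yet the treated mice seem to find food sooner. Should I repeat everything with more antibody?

Reanalyse before you repeat. With sustained dosing, the nose can lose most of its Siglec-F+ neutrophils while Siglec-F− numbers fall only irregularly. Adding them together can make a thorough loss of one population look like a failed treatment.

First, undo any gate that discards Siglec-F+ events as eosinophils, and exclude those by their lack of Ly6G instead. Take live CD11b+ singlets that are positive for intracellular Ly6G and negative for injected CD45. Separate them on Siglec-F against a fluorescence-minus-one control, and convert events to cell numbers with your beads.

Next, work out 100 × (1 − treated mean / that day's isotype mean) for each population on days 6, 12 and 18. Present all six estimates with confidence intervals beside the totals.

If Siglec-F+ cells stayed low as food finding improved, they are implicated, although an antibody that binds both subsets cannot assign them sole blame. Don't assume that is what you will find. The pattern rests on little evidence and is not seen consistently across labs, so check it against your six estimates.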